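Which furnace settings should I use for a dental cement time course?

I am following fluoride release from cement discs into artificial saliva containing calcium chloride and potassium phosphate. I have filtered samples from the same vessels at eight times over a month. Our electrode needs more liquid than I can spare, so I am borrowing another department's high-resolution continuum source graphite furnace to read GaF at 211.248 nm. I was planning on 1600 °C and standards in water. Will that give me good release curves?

Turn the vaporization down, most likely to 1300 °C. With excess gallium and modifiers, that is enough to make GaF, and going hotter brings your medium into play. At 1600 °C, calcium can remove roughly 20% of the response, probably by atomizing and taking fluorine as CaF. Meanwhile, phosphate adds more false absorption. As fluoride accumulates, the balance between these errors shifts, so even the shape of your curve could be wrong. Standards in water reveal none of this.

Set up with a zirconium-coated platform. For each firing, heat palladium–zirconium modifier (5 µg palladium) with 30 µg gallium to 1100 °C and let it cool. Add 6 µL of sample, 30 µg more gallium and 20 µg sodium acetate. Pyrolyze around 500 °C, as you will lose fluorine beyond 700 °C.

Next, find the right temperature on the borrowed furnace, since these figures are not well established across instruments. Step a standard and a real sample from 1000 to 1600 °C. Expect a sharp climb to about 1200 °C and then a gentle fall, and settle just past the top. Compare a known fluoride concentration in water and in fresh artificial saliva there.

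Look at the spectra too. You want the gallium line near 211.20 nm, which shows an excess. Crowded background structure suggests phosphate, which can persist at 1300 °C. Least-squares correction needs a phosphate reference uncontaminated by fluorine.

Dilute each time point toward 0.1 mg/L, remembering that gallium alone may contribute a blank near 0.03 mg/L. Prepare an equally diluted partner with 0.1 mg/L added fluoride, keeping both under roughly 0.4 mg/L. Using integrated absorbances, calculate c = c_added × (A_sample − A_blank)/(A_spiked − A_sample), and multiply by the dilution. Spiking cannot remove overlap, so dilute further if phosphate structure remains.

Finally, intersperse blanks to catch carryover, and check one pooled sample by both furnace and electrode. They should agree if the released fluorine is fluoride.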